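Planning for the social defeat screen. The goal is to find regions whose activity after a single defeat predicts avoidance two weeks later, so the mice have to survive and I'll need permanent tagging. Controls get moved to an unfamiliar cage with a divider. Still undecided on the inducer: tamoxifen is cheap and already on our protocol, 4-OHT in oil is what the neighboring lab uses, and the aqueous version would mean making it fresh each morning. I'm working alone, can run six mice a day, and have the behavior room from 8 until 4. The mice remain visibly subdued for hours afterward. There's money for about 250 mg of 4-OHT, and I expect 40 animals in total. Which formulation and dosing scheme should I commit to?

I'd commit to 4-OHT in oil, as one 50 mg/kg IP dose, given immediately after the defeat unless your pilot favors a delay. Its window of several hours covers both the defeat and the subdued period, either of which could predict avoidance, and your neighbors can help with the preparation. Forty 25 g mice need only 50 mg, leaving plenty for waste and a pilot.

1. Get 4-OHT added to your animal protocol now, and check which isomer your neighbors buy, since Z is the active one.
2. Dissolve it at 20 mg/mL in ethanol with shaking at 37°C, and store dark aliquots at −20°C. On the day, mix with twice the volume of 1:4 castor to sunflower oil and evaporate the ethanol. That gives 10 mg/mL, or 125 µL per 25 g mouse.
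3. Habituate the mice to handling and saline injections for three to five days, housed as they will be after the defeat.
4. Run six mice between about 9 and 11, mixing controls and defeats each day and injecting both on the same schedule. Keep controls away from the sound and smell of fighting.
5. Leave them undisturbed in their home cages until 4, or overnight if possible, because transport can get tagged too.
6. Pilot two or three mice per condition, plus a 4-OHT-only group, checking labeling after a week. Then favor the defeated group, roughly 28 to 12, because the prediction depends on variation among those mice.

Early dosing also tags the response to handling and the unfamiliar cage. Since your mice stay subdued for hours, include a five-hour delay in the pilot, injecting between 2 and 4 and leaving them in place overnight. That timing is borrowed from formalin pain with aqueous 4-OHT and may miss cells active only during the fight, so adopt it only if controls fall toward the 4-OHT-only baseline while defeated mice stay high.

Aqueous 4-OHT is better if you want to isolate the encounter from its aftermath, or if the pilot shows too much background labeling at both times, since it clears faster. Tamoxifen tags for a day or more, so I'd use it only for a repeated defeat design where timing matters little.

Film every defeat and score attacks and wounds, so you can tell whether a region predicts avoidance or just reflects a rougher fight. Perfuse 90 minutes after the avoidance test, and a Fos stain will also show which tagged cells were reactivated.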